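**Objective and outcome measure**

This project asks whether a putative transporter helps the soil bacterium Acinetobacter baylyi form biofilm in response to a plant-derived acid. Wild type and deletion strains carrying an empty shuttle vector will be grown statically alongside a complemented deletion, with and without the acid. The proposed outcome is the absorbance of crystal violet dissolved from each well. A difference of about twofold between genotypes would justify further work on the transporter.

**Comparisons.** Plasmid-free wild type and deletion strains will be added under both conditions and will provide the primary test. In static cultures of one Shewanella algae strain, an empty vector raises baseline biofilm enough to conceal a difference of the size we seek. We will presume neither neutrality nor interference for our Acinetobacter vector, so equal totals in the vector pair alone will not count as a negative result.

**Measurements.** Cultures will be grown in strip plates. After staining, well bottoms and air–liquid rings will be photographed separately, since dissolving sums them and a large constant background pulls fold changes toward one. The images will serve as qualitative evidence. Dye will then be dissolved in 30% acetic acid and read at 590 nm.

**Interpretation.** We will compare each genotype's fold response with and without the vector. If the vector changes nothing, totals will also serve for complementation. Otherwise, complementation will be reported as unresolved. We will pursue the transporter if the plasmid-free pair shows a reproducible difference of about twofold or more.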